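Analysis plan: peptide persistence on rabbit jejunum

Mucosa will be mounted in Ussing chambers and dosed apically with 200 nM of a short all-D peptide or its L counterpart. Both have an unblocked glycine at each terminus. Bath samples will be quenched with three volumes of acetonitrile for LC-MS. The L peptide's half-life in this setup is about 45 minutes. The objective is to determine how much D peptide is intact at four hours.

We will plan for most of the D peptide to be lost. Assuming near-complete survival would overlook its glycines, which have no mirror form and remain accessible to mucosal peptidases despite adjacent D-residues.

The provisional half-life will be 90 minutes, twice the L value. Using 2^(−240/half-life), we predict about 16% remaining, with margins of 2% and 40% for half-lives of 45 and 180 minutes. The central prediction is about 8 nM after quenching. Calibration will cover bath concentrations of 2 to 250 nM.

Acquisition will include products shortened at either end and at both, since the two forms may favor different fragments.

Because the multiplier is weakly supported and laboratories disagree, a pilot will test it at 0, 20, 45, 90, 135 and 180 minutes. We will fit log concentration against time using natural logarithms, inspect for curvature, and calculate the half-life as −0.693/slope. That estimate will replace the provisional one. Loss will be attributed to cleavage only where fragments accumulate, as adsorption and uptake can also contribute.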